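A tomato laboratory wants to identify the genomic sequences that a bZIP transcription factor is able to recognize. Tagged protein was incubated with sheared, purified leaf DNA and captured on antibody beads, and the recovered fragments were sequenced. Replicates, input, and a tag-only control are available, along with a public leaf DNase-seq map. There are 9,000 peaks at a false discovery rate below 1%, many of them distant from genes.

Use all reproducible peaks that survive routine artifact removal and comparison with the controls, and search their summits for motifs as usual.

In cells, nucleosomes restrict many factors to open DNA. ChIP peaks outside it are therefore often spurious, which justifies requiring DNase overlap. Here the protein met purified DNA, so no nucleosomes governed which fragments it could reach. A sequence that is closed in a leaf can be bound perfectly well in the tube. Filtering by the leaf map would simply remove valid examples of what the protein recognizes.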